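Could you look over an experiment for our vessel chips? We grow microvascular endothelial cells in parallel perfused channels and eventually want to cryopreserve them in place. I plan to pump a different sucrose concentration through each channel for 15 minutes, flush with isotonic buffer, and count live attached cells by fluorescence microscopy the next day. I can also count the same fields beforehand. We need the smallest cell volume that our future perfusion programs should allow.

Pair every sucrose channel with an NaCl channel. Endothelial layers can fare worse in sucrose than in salt of equal nominal osmolality, so your design could mistake an effect of the solution for a volume limit. The evidence is mixed across laboratories, and the pairs will show whether it applies on your chips.

1. Make both series in one isotonic buffer containing calcium and magnesium. For 1500 mOsm/kg, add about 375 g sucrose or 38 g NaCl per kilogram of water. Measure the osmolalities, because concentrated sucrose exceeds the ideal prediction.

2. Perfuse the pairs with identical timing, temperature and flushing, alongside isotonic controls. Keep flow gentle, since viscous sucrose exerts more shear at a given flow rate.

3. Divide next-day live counts by starting counts, then normalize to the controls.

4. Overlay the curves. Agreement supports shrinkage as the cause. A gap calls for rechecking solutions and inspecting for bare patches, although it won't establish a mechanism.

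5. Select an osmolality below either decline. Isotonic osmolality divided by that value is your minimum relative osmotically active volume. Validate it with the entire cryoprotectant program.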